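A hurried reader of a saturation-transfer NMR map concludes that a sugar residue without signal never touches the protein. It may be a key contact. Detection requires sharp spectral lines, and these can broaden away, probably as the sugar moves on and off. In general, a method with a prerequisite of its own misses true cases that fail to meet it.

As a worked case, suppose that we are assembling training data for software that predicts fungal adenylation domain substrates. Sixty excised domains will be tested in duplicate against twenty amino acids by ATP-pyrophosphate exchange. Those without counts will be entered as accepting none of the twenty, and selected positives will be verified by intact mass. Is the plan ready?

The negative entries rest on just such a method. Activation is the contact we want to detect, and a reversible reaction is the sharp line that makes it visible. A functional domain can give no exchange, probably because its adenylation hardly reverses. The software could thus be taught that true substrates are rejected. NMR offers broadening as a warning, but a blank count offers none, so a second assay is needed.

Before labelling a silent domain, repeat its whole panel by hydroxylamine trapping, which depends only on adenylate formation. Incubate 10 µM enzyme with substrates and 150 mM hydroxylamine for 16 hours at 30 °C, develop with acidic ferric chloride, and read at 540 nm against blanks. Enter double failures as unresolved. For mass verification, use about two equivalents of amino acid and ATP, because some domains otherwise load several residues and hide the single-residue shift.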